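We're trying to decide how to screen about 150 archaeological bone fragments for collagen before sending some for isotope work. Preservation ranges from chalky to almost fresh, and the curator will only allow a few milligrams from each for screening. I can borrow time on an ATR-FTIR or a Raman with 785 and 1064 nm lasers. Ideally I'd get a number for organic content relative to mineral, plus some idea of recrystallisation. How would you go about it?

I'd use ATR-FTIR. It gives both numbers from 2 to 3 mg, avoids fluorescence, and should get through 150 samples in three or four days.

1. Check for glue or consolidant, which can mimic collagen. Remove the outer surface and sample compact bone.
2. Grind consistently, ideally to 20 to 50 µm, because particle size affects apparent crystallinity. Dry overnight in a desiccator, since water overlaps amide I.
3. Collect 64 scans at 4 cm⁻¹ resolution over 400 to 4000 cm⁻¹, with constant anvil pressure. Check that the crystal and detector reach 500 cm⁻¹, and include modern bone.
4. For organic content, divide the baseline-corrected amide I height (about 1650 cm⁻¹) by the main phosphate height (1010 to 1030 cm⁻¹).
5. For recrystallisation, add the heights near 560 and 600 cm⁻¹ and divide by the valley between them. Modern bone gives roughly 3 to 3.5, while values above 4 suggest substantial alteration or burning.
6. Rank by organic content and send 10 to 15 fragments spanning the range for extraction first. Set your cutoff where yields pass about 1%, since published thresholds transfer imperfectly between instruments.

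Raman at 1064 nm is better for fragments that cannot be drilled, though dark bone needs low power. At 785 nm, fluorescence often overwhelms the signal.

Agree the follow-up sampling with the curator now, as extraction typically needs 300 to 1000 mg.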